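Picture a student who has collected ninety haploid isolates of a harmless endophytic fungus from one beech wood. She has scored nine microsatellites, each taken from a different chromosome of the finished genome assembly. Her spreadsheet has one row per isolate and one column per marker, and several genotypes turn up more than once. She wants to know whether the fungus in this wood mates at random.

Each of her columns comes from a primer pair that amplifies one stretch of DNA. When primers are designed without a genome, two pairs can land on the same stretch. Those markers are inherited together, but our permutation test shuffles them separately, so even a randomly mating population can look clonal. In that case we would keep one marker from each overlapping group before doing anything else.

Now, where are her markers? They are on nine different chromosomes. They cannot overlap, and meiosis assorts them independently. She keeps all nine and runs the ordinary analysis.

She defines multilocus genotypes, checks that the genotype accumulation curve levels off, and clone-corrects by retaining one isolate per genotype. Then she calculates the standardized index of association, r̄d, using poppr's `ia` with 999 permutations. She reports both full and corrected results, treating the corrected one as primary.

If that is nonsignificant, her data are consistent with random mating. If it is significant, she should consider clonality, mixed lineages or recent admixture.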